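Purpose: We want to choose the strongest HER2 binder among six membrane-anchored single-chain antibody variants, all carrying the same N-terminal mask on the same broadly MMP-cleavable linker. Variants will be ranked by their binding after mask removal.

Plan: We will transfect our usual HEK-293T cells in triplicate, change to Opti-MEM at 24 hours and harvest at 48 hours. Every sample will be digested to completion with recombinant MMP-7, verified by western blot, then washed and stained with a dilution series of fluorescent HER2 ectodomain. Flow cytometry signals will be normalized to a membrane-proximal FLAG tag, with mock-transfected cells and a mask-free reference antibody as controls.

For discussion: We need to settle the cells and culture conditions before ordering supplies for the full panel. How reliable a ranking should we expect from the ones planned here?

The obvious worry with a broadly cleavable linker is that proteases from the HEK-293T cells, or from residual serum, will remove some mask before harvest. A day in Opti-MEM could allow that, since secreted enzymes accumulate while serum inhibitors are scarce. It would matter a great deal if we were comparing masked with unmasked binding. But we digest every sample to completion, so a molecule opened in culture should end up in essentially the same state as one opened by MMP-7. Even if another protease cuts a few residues away, the variants share the linker, and the western checks that they all reach the unmasked form.

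The cells also carry a little HER2 of their own, which could occupy an antibody once its mask is gone. We expect transient expression to put far more antibody on the surface than there is endogenous receptor, so this should take up only a small fraction of the sites. Any direct sticking of the fluorescent ectodomain to the cells will show in the mock controls.

Differences in transfection and surface delivery are likely, but FLAG normalization accounts for the amount displayed, and the dilution series lets us distinguish a tighter binder from a more abundant one. Because FLAG sits next to the membrane, it could remain after a cut within the antibody and exaggerate the amount of intact protein. Substantial damage of that kind should appear as a smaller product on the blot we are already running. Released mask is also unlikely to compete much, because it loses the high local concentration provided by its tether and we wash before staining. The mask-free reference shows whether the staining works independently of mask removal.

None of this gives us a reason to expect another cell line or medium to improve the comparison. We can be fairly confident of a reliable ranking wherever the binding curves differ by more than the spread among triplicates, with closer variants being effectively tied. We should keep the HEK-293T cells, the Opti-MEM change and the 48 hour harvest, and order supplies for the full panel.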